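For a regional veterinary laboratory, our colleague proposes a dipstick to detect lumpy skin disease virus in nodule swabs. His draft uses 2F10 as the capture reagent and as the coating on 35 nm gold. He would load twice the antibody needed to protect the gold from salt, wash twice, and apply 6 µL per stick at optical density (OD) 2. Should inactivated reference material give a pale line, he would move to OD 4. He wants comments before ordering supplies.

The weak point is the assumption that more detector means more color. When 2F10 captures as well as detects this virus, the line loses strength between OD 0.5 and 2, and it also loses strength as the particles carry more antibody. Within that range, the best setting is OD 0.5 with 0.5–1 times the minimum stabilizing loading. His draft starts at the poor end, and two washes do not prevent the decline. Masking of capture epitopes by the gold-bound antibody is a likely explanation, though unproven.

The most valuable revision is to order 2C6, which binds elsewhere on the target, for the test line. He should detect with 2F10 on 32 nm gold, loaded at 20 µg per mL of OD 1 gold and applied at OD 3. He can expect around three times the best signal from 2F10 alone, and about another tripling from striping 2C6 at 2 mg/mL instead of 1. The reverse orientation gives strong nonspecific signal.

Either design then needs tuning. He should make conjugates at 0.5, 1, 1.5 and 2 times the stabilizing minimum and inspect their spectra, since the lightest coating can let gold clump. Each sound preparation should be run at OD 0.5, 1, 2, 4 and 8, always at 6 µL, against negative swab extract and a weak positive in that extract.

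If he uses 2F10 alone while awaiting delivery, he should verify the trend himself, because same-antibody results are not consistent from lab to lab. Duplicate sticks at OD 1, 2 and 4, with those same samples and volume, will show it. Fading calls for less conjugate, and only a stronger line with clear negatives justifies more. Any change should be confirmed on serially diluted antigen.

We recommend deleting the automatic move to OD 4 and building on 2C6 capture once its blanks pass.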